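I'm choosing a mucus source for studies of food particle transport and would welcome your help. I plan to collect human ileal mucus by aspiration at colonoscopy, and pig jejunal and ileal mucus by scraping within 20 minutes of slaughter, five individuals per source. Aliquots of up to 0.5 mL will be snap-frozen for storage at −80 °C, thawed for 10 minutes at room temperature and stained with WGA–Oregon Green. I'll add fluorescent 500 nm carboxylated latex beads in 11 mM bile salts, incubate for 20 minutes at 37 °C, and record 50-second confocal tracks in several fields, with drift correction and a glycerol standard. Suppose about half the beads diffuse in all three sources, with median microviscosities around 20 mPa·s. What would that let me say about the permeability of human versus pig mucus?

The two readouts describe different aspects of permeability. The mobile fraction shows how many beads escape trapping, and the microviscosity shows the resistance they meet. At 37 °C, 20 mPa·s corresponds to a diffusion coefficient of about 0.045 µm²/s for a 500 nm bead, or about 3 µm of movement in the image plane over 50 seconds. That is far above localization error and about thirty times slower diffusion than in water, so the agreement would not reflect a measurement floor or ceiling.

Freezing could conceivably make different samples look alike if ice opened similar channels in all of them. However, snap-freezing small aliquots limits crystal growth, the disulfide-linked mucin network generally tolerates a single cycle, and the brief thaw allows little proteolysis. Damage sufficient to erase a substantial species difference would probably also free most beads and lower viscosity towards that of water. Half the beads remaining trapped argues against this. A fresh and frozen comparison of pig mucus could quantify any smaller shift.

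Collection also differs, since scraping includes more cells and DNA, whereas aspiration can dilute mucus. Both effects would tend to make the human samples more permeable. To create a false match, they would have to offset an opposite native difference in both readouts and for both pig sites, which is unlikely.

Finally, bile salts coat the beads and reduce their adhesion to mucus. Food particles meet similar conditions in the fed intestine, so this defines the scope of the comparison without undermining it.

The result would support saying that human ileal mucus and pig jejunal and ileal mucus have similar permeability to 500 nm, negatively charged particles in bile salts, making pig mucus a reasonable substitute for these studies. Five individuals per source would leave modest differences unresolved, and the conclusion would not automatically extend to other particle sizes, surface chemistries or passage across an intact mucus layer.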